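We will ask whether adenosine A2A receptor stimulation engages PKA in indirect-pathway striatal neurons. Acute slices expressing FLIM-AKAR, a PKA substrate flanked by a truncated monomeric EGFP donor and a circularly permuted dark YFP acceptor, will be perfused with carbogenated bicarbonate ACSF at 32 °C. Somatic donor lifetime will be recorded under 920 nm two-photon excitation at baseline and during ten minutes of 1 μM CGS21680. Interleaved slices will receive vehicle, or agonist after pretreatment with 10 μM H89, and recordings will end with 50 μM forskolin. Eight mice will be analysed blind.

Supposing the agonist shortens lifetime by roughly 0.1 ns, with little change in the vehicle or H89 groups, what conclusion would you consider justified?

You would be justified in concluding that A2A receptor stimulation increases PKA-dependent phosphorylation in the somata of these indirect-pathway neurons.

The direction is right. Phosphorylation folds the sensor, increases energy transfer to the dark acceptor and shortens donor lifetime. A shift of 0.1 ns is readily measurable with adequate photon counts, and lifetime is largely independent of expression level. The interleaved vehicle slices account for drift and repeated illumination, while suppression by H89 ties the response to kinase activity. H89 inhibits some other kinases, but a Gs-coupled receptor, a PKA substrate sensor and a PKA inhibitor together make PKA much the simplest explanation. Forskolin supplies a reference for how much of the sensor's range the agonist uses.

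Fluorescent proteins are sensitive to protons, so could a change in intracellular pH produce the shift directly? EGFP has a pKa near 6, well below resting cytosolic pH, and its lifetime changes little with small excursions around neutrality. The YFP acceptor may be more sensitive, but acidification would weaken its absorption and tend to lengthen donor lifetime. To mimic your result, the agonist would have to cause a substantial pH change, in the right direction, that H89 also prevented. In slices perfused with bicarbonate buffer and given a modulatory agonist, shifts of roughly a tenth of a pH unit or less are more plausible. That is very unlikely to account for 0.1 ns, and it does not alter the interpretation.

Report the change from baseline for each group, with cells nested within the eight mice, and express the agonist response relative to forskolin in slices without H89. The result would support the statement that CGS21680 engages PKA in these neurons.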